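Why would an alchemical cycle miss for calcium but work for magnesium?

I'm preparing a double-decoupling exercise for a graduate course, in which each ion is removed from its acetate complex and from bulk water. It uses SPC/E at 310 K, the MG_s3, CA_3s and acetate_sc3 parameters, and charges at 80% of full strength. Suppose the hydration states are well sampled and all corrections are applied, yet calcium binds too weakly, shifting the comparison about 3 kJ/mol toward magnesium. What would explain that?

People normally give both ions the same scaling and trust the errors to cancel, but only equal errors do. With your parameters, 0.8 underbinds calcium and treats magnesium acceptably. Free energy doesn't depend on the path, so an alchemical cycle inherits that bias however many windows you add.

The underbinding depends on how far the charges are reduced. The deeper reason is open. Calcium may retain more charge when oxygen coordinates it, or a larger factor may merely compensate for an imperfect ion size or bound-state definition.

Check that your restraints and their corrections represent a bound state with ion–carbon distances below 0.4 nm. See whether admitting solvent-shared pairs changes the agreement, and if so, follow the experiment's definition. Then repeat both calcium legs at 0.85, scaling the acetate too. Recheck both affinities and their difference, and look for bound oxygen distances near 0.23 nm for calcium and 0.21 nm for magnesium.

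Give your students 0.85 for calcium and 0.8 for magnesium, which brings both into range here, and have them benchmark any other model afresh.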